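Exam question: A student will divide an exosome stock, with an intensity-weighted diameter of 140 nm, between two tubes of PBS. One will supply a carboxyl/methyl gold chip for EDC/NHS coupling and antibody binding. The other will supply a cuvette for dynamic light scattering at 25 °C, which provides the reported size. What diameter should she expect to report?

Model answer: Whenever a plan combines sizing soft particles with anchoring them, one should ask whether the anchoring changes what is sized. On this monolayer, exosomes flatten and show roughly half the volume-equivalent diameter found on poly-L-lysine/glutaraldehyde mica, possibly because some rupture or are never captured. Such effects require the measured particles to meet the surface.

Hers never do. The size comes from freely diffusing exosomes in a separate aliquot, which nothing on the chip can affect. She should expect about 140 nm, run the scattering measurement normally, and report it as an intensity-weighted hydrodynamic diameter.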